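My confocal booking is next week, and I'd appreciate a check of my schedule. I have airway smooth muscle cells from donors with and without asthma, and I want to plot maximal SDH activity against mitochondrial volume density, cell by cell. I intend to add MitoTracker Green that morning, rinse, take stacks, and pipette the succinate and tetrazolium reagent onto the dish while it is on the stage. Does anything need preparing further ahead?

**Best answer:** Yes, start three days early so that you can replace the dye with a matrix-directed GFP. Even a brief, well-rinsed exposure to MitoTracker Green can pull SDH rates down, including when methoxyphenazine methosulphate carries the electrons. Your plot would probably show partly inhibited cells, with no reliable way to correct them afterwards. GFP has not been found to cause that drop.

Three days before imaging, add CellLight Mitochondria-GFP to the growth medium at the supplier's recommended dose. After 24 hours at 37 °C, rinse with PBS and change to serum-free medium for the remaining 48 hours. Plate extra cells, since roughly four in ten won't light up.

On the day, take stacks in 0.5 µm steps, add your reagent, and read at 570 nm every 15 seconds through the linear phase, which lasts around eight minutes. Include a blank lacking succinate.

Book time for an untransduced dish from each donor as well, because the label's harmlessness hasn't been established across donors. Use GFP for both groups, since it gives greater volume densities than MitoTracker and mixed labels could resemble an asthma effect.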